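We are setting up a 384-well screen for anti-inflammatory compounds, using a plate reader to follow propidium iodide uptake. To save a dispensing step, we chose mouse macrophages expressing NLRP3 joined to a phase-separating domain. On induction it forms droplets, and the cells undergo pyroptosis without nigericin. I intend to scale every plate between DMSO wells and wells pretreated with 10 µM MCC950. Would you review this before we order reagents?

Pilot the control wells first, because MCC950 may look just like DMSO and leave you no assay window. It works by keeping the NACHT domain shut. The crowding that lets you omit nigericin probably also destabilizes that shut state, even in unmutated NLRP3 made in the presence of drug.

Use uninduced cells to define baseline uptake. To find a reference inhibitor, try CY-09 from 1.5 to 6 µM and RRx-001 from 0.1 to 0.5 µM, dispensed 30 minutes ahead of the inducer. Subtract baseline and report each signal as a percentage of induced DMSO wells. Choose a dose that protects your line but leaves death driven by a trimerized pyrin domain unchanged. Include R258W cells, which are spontaneously active yet sensitive, to verify the MCC950.

Your line can still report NACHT-dependent signaling, which you can confirm by loss of activity in a Walker A version. However, it may miss compounds that act like MCC950. These expectations come from IL-1β release by a few fusions, so your pilot must establish that dye uptake behaves similarly.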